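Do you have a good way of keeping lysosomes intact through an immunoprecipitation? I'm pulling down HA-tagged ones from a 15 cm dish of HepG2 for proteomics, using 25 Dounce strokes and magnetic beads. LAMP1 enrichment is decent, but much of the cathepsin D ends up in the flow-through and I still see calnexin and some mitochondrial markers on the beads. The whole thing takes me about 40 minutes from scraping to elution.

You're probably rupturing them in the Dounce, and the long handling adds leakage and background. Aim for 15 minutes, with everything ice-cold.

- Try 10 to 15 strokes in 1 ml of detergent-free KPBS (136 mM KCl, 10 mM KH2PO4, pH 7.25) with protease inhibitors.
- Clear at 1,000 g for two minutes, then bind to 100 µl of beads for three to five minutes.
- Wash three times with wide-bore tips, changing tubes before detergent elution.

To check, spin some flow-through at 20,000 g for 20 minutes. Soluble mature cathepsin D indicates rupture, whereas pelleted signal means uncaptured lysosomes, so add beads or improve tag expression. If rupture persists, try 250 mM sucrose buffer.

Some ER and mitochondrial carryover is normal, so include untagged cells as your proteomics background.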